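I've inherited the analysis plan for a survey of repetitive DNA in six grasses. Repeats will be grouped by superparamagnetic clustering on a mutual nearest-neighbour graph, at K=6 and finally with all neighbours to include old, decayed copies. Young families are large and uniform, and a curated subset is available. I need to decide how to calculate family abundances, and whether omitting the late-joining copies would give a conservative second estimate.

That second estimate treats the final result as the original plus some extras. But if extras are obtained by changing a rule for all the data, removing them afterwards doesn't undo the change. My young families will have been reclustered with many more links. Should they merge or swap members, both abundance estimates would share the distortion, and their agreement would falsely reassure me.

With protein sequences, a big jump in K can create most of its additional errors among those clustered before, probably by eroding the divisions between families, while late joiners are largely right. I can only suspect the same of repeats.

Before counting anything, I'll use the curated subset to score copies present in both clusterings, those gained and those lost. If the common set degrades, I'll build families progressively at K=2, 6, 20, 64 and all neighbours. After each round I'll freeze the leaves and send on just their most central copies with whatever remains unassigned. Once that passes the same scoring, I'll take conservative abundances from the early frozen assignments and inclusive ones from the last accurate stage.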